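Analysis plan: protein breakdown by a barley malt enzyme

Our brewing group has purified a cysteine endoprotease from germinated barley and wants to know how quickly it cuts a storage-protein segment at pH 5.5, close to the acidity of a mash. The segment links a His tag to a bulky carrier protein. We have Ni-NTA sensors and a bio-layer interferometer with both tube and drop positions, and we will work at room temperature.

Most people would first run everything in 250 µL tubes to avoid evaporation. At mash pH, however, intact tagged protein leaches from nickel in a tube and makes the enzyme look faster than it is. A 4 µL drop essentially stops that net loss, so we will measure there.

With one buffer and shaking at 2200 rpm, we will record a 30-second tube baseline and load to saturation in a drop, starting with 14 µM for 60 seconds. A 60-second tube wash will remove excess protein, and we will not wait for its decline to end. Next comes a 30-second wash in a fresh drop, which levels the trace and keeps the vessel shift out of the measurement. We will then replace that drop with 4 µL of barley enzyme.

Activity is −Δsignal/Δtime over the linear stretch at about 2 to 10 seconds, less the drop blank. Evidence for level drops covers few substrates and buffers, so we will verify it with inactivated enzyme. If blanks still fall, we will change the capture chemistry.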